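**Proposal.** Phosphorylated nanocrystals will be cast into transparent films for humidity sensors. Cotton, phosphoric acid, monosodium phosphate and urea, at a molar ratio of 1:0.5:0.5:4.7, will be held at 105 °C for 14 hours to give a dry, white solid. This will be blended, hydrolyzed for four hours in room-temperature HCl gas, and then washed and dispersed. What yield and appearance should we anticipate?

**Review.** One reagent is used in large excess, and only a brief heating stands between it and the next reaction. Unless that heating lasts as long as the reagent takes to disappear, the second reaction is performed on a mixture, and the behavior of the pure material is a poor guide.

Urea makes up about half of these solids, and 14 hours probably removes less than half of it. Although clean cellulose tolerates the gas, you should anticipate a black solid and no transparent films. Material cured this incompletely blackens practically on contact with HCl, despite its whiteness, and stays black through washing. The chemistry is unresolved, but urea or its products are the probable cause.

Replace the fixed 14 hours with an endpoint based on weight, budgeting about 72 hours of ventilated heating at 105 °C. Mass divided by initial dry solids should nearly level off around one half, after both urea and its labile products have decomposed. A hotter oven would save time but degrade more cellulose. With a complete cure, a yield near 70% is a reasonable planning figure, and any light browning should deepen only slightly. Include a small trial exposure for each batch, with further curing if it blackens.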